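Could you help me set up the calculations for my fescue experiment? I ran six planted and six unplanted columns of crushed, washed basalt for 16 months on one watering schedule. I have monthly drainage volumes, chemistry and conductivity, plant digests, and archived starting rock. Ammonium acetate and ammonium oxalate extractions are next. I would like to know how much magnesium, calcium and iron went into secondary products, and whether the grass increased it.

Make the unplanted columns your reference. For each element and reagent, subtract their mean final pool from the planted mean, and calculate a confidence interval from the replicate columns. This measures the relative effect of the grass, though not absolute secondary formation.

The archived basalt cannot be your blank, because it may well yield more than the harvested basalt. Crushing probably leaves reactive faces, cracks and clinging fines that survive washing but wear away during leaching. Final minus initial then equals new products minus lost extractability. That explanation is inferred, and there is no general correction factor.

Work through the rest in this order.

1. Extract archived and harvested rock identically. Calculate each pool in moles as (extract molarity − reagent blank molarity) × extract volume in liters × column dry mass / subsample dry mass.

2. Tabulate initial and final acetate-extractable and oxalate-extractable amounts together. Call the difference a net change in extractability. A negative value does not rule out precipitation.

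3. Sum concentration × volume over all drainage collections, subtract inputs, and add plant uptake. Report this separately as minimum element release. Adding a negative extraction difference would cancel dissolution that really happened.

4. Plot conductivity against time. An early pulse would fit the loss of highly reactive material. Next time, harvest spare columns once it subsides. They might give a better baseline, although this is untested and would miss early precipitates.

5. Compare extract element ratios with those of your basalt's minerals and glass, and inspect the grains for coatings. Supersaturated drainage alone does not establish that anything precipitated.

If those checks give no independent evidence, report secondary formation as unresolved. Your final pools can still include primary material, so present them as upper bounds on the secondary material these reagents recover.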